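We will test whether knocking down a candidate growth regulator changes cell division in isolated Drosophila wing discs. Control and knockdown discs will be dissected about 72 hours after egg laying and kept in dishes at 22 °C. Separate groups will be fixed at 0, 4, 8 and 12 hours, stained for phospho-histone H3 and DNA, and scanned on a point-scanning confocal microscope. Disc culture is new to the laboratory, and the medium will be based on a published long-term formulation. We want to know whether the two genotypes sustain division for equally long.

**Culture conditions.** Both genotypes will receive medium containing 8.3 ng/ml adenosine deaminase (ADA; Roche 10102105001). We will add 41.5 µl of a fresh 10 µg/ml dilution to each 50 ml, and log the lot and specific activity. The expectation that ADA improves long culture of young wing discs comes from practical experience, without a measured effect size. Methoprene will be omitted, as it has given no noticeable benefit in such cultures.

**Outcome.** For each disc, we will count mitotic nuclei through the full depth of the disc proper and divide by the total number of nuclei in that layer. Scoring will be blind to genotype. Disc area will not serve as a substitute measure of growth, because cells at this age begin to lengthen and narrow.

**Main analysis.** The disc will be the unit of analysis. We will plot mitotic index against time for each genotype and estimate the difference at each time point, accounting for dissection day. Pooling all time points could hide a late halt in division.

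**Response to a late decline.** A fall in mitoses would not by itself show that the tissue has reached its own limit, since culture conditions could also be responsible. If either genotype stalls, we will divide sibling discs of that genotype between ADA and vehicle, using one medium batch, on each of two days. Mitoses will be compared at 8 and 12 hours.

**Decision rules.** Better division with ADA will mean that we retain it. Good division in both arms will make it optional. A stall in both will prompt examination of enzyme activity and dose, dissection damage, how the discs are held in the dish, any light exposure and the base medium.

We will complete these steps before describing any arrest as intrinsic, and will compare genotypes only between discs cultured in the same medium.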